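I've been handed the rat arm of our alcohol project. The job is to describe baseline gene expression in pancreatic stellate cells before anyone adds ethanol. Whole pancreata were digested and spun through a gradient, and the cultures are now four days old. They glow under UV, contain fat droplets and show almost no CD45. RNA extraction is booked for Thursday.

These cultures come from whatever floats together, which may include the pancreas's mesothelial covering. In mice, that can be roughly a third of a preparation that passes retinoid and droplet checks. The evidence is slim and rats may differ, so I'll measure it. On harvest day I'll run Msln and Upk1b against the fibroblast gene Dpt, and count GPM6A-positive cells among all nuclei. If mesothelium is substantial, I must purify and retest before calling this a stellate profile. Mouse workers can select on SCA1, but I'd need a marker validated in rat.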